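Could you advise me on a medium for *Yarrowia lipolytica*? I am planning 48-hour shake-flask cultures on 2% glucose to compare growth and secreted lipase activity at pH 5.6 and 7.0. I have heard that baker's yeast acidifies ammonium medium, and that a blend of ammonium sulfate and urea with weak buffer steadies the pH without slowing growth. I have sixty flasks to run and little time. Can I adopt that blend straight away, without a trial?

Run a small pilot first. The blend is established for *S. cerevisiae* BY4741 and laboratory *Kluyveromyces lactis*, which makes it a sensible candidate but does not guarantee its performance in *Yarrowia*.

It is worth trying because the simpler options have real costs in baker's yeast. Ordinary ammonium medium falls to about pH 3.5 in two days. Unbuffered urea-only medium gives a long lag and slower growth, and even 35 mM citrate-phosphate causes a long lag at pH 7. The lightly buffered blend grows normally and falls by no more than about half a unit.

1. For each liter, weigh out 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, 20 g glucose, 2.5 g ammonium sulfate and 2.5 g urea. Add the supplements your strain needs.
2. Add buffer from 1 M stocks. Use 11.6 mL Na₂HPO₄ and 4.2 mL citric acid for pH 5.6, or 16.5 mL and 1.8 mL for pH 7.0. Do not swap in Tris, which holds this mixture poorly.
3. Correct the pH with either stock, bring to volume and filter-sterilize. Heat would decompose the urea.
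4. Inoculate a few replicate flasks of each medium, and of your ordinary medium, from one preculture. Match the volume, temperature and shaking planned for the main experiment.
5. Follow cell density often enough to compare lag and growth rate.
6. Spin down samples at 0, 24 and 48 hours and measure the supernatant pH.
7. Compare lipase activity across the media, assaying every sample at the same pH. Citrate binds metals, so this check matters especially if your enzyme depends on one.

Allow two days for this. Commit the sixty flasks once the pilot shows normal growth, satisfactory activity and drift small enough for your comparison, and record the harvest pH of every flask.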